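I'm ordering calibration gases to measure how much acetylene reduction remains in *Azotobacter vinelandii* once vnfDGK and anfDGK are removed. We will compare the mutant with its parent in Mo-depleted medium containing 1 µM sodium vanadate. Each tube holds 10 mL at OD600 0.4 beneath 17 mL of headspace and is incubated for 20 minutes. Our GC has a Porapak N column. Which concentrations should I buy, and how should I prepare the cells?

Buy the same range for both strains. A trace-only curve for the mutant could be ten to a hundred times too low, because it stockpiles NifDK, plausibly fitted with vanadium cofactor, and can rival its parent.

Estimate ppm as 25 × rate × OD600 × culture mL × minutes / headspace mL. A planning rate of 1.7 nmol/min/mL at OD600 1 gives 200 ppm ethylene. Ethane at 0.6% gives about 1.2 ppm in either strain, so it won't identify the enzyme. Cover 10–500 ppm ethylene and 0.3–5 ppm ethane. These figures are lightly supported, so adjust after a trial run.

Even clean medium contains Mo. Expose yours to Mo-starved cells for an hour, spin, filter and keep it in polypropylene. After at least three passages with ammonium and no added Mo, wash the cells and derepress at OD600 0.3 for eight hours. Aim for cellular Mo below 0.7 pmol/mL at OD600 1.

Inject 50 µL for ethylene, and 500 µL with the column at 60°C for ethane. Include cell-free, ΔnifDK and Mo-replete tubes. Before calling an active mutant contaminated, check it by PCR and immunoblot.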